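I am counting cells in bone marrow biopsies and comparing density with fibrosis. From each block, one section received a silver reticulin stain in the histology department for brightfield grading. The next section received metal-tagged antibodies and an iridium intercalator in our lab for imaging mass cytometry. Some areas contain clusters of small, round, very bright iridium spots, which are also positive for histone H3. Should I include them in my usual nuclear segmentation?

Rejecting those spots as stain deposits would remove real cells and understate marrow density. False nuclei can arise when silver nitrate follows iridium on the same section, where the metals can precipitate together as flakes. Your silver went onto a separate section, so the stains never met. The matching histone H3 also supports reading the spots as nuclei. Include them, segment as usual, and check that crowded nuclei are split properly. Then divide the count by the marrow area and compare it with the neighboring section's reticulin grade.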